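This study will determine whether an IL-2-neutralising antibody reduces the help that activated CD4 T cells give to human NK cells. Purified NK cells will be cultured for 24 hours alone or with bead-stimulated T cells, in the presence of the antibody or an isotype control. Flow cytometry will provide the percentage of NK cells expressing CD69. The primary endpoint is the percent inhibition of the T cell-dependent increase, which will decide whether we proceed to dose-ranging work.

The customary analysis would define NK cells as CD3−CD4−CD56+. However, NK cells can gain CD3 and dim CD4 staining among activated T cells, so this definition probably removes responders and distorts the increase from which inhibition is calculated.

We will therefore load purified NK cells with CFSE before plating and use live, dye-positive singlets as every denominator, retaining CD3-positive and CD4-dim events. Inhibition will equal 100 × (1 − increase with antibody/increase with isotype), each increase being measured over matched NK-only wells. Because the activation bias is inferred, we will also report the endpoint under conventional gating.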